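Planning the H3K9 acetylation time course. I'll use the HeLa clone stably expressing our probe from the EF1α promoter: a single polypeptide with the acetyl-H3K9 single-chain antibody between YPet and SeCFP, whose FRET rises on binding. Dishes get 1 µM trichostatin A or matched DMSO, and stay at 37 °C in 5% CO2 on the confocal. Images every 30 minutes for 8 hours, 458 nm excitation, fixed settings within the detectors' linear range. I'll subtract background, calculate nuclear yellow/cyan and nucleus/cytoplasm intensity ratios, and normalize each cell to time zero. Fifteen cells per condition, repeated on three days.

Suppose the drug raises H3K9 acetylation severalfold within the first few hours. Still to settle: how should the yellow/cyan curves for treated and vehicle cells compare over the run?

If I imagine getting a misleading curve despite a flat DMSO control, the cause would have to be something the drug does besides acetylating H3K9. My first suspect is probe expression, since trichostatin A can boost transgenes. Extra probe could enlarge the unbound pool, and newly made fluorophores could mature at different rates. But both colours sit on one polypeptide, so concentration largely cancels in the ratio. To erase a severalfold increase in binding sites, the probe pool would have to grow comparably within hours. EF1α is already strongly active and much less inducible than a silenced CMV promoter, and the existing protein turns over slowly, so I expect at most a modest late effect. Total nuclear plus cytoplasmic fluorescence would reveal a large change.

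I also wonder whether the probe is already fully bound, leaving no room for a rise. Antibody fragments of this kind generally exchange quickly and keep a free pool, so that seems unlikely. The nucleus/cytoplasm ratio gives me a useful check, because cytoplasmic probe should move into the nucleus as sites appear.

Finally, YPet is sensitive to pH, and drug-induced cell death could acidify cells and lower the yellow signal. With temperature and CO2 controlled, and substantial apoptosis generally coming later than eight hours, I doubt this will shape the curves. Seventeen exposures should also cause little bleaching, which the vehicle cells would share.

I therefore expect both curves to start at 1, with vehicle cells staying near that value and treated cells rising above them within the first hour or two, then approaching a plateau over several hours and remaining elevated. The nucleus/cytoplasm ratio should rise alongside. The yellow/cyan increase will be much smaller than severalfold, roughly tens of percent at most, because unbound probe also gives yellow signal and binding changes FRET only partially. I would run it as planned.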